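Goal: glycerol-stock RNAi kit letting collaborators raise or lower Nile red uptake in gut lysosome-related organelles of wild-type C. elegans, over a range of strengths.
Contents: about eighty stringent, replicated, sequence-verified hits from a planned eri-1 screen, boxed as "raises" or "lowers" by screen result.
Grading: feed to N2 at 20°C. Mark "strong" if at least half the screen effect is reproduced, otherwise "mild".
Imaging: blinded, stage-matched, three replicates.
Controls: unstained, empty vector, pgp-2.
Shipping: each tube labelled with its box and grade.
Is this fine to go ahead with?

A clone enters this kit because its double-stranded RNA changed Nile red staining in eri-1 animals. Stringent selection, replication and sequencing make chance hits and wrong inserts unlikely to be major problems. The same bacteria then go to N2, where the RNA must silence its target without the enhanced response that eri-1 provides.

At that step I can see several outcomes. The effect could survive intact, shrink, vanish because knockdown no longer crosses the necessary threshold, or occasionally reverse. The intestine responds well to feeding RNAi, so I expect many clones to carry over. Still, a sensitized screen can recover precisely the genes that are hard to silence adequately in wild type, including ones acting outside the gut.

The imaging should distinguish these outcomes. Blinding and stage matching limit scoring and age effects, unstained worms reveal autofluorescence, and empty vector sets the baseline. The pgp-2 control shows that feeding and detection work, though it cannot vouch for any other clone.

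Then the measurement becomes a label, and here information gets lost. Everything below half the screen effect is called mild, including zero and changes in the opposite direction. Since the box comes from the eri-1 result, a clone that does nothing in N2 would ship as a mild raiser or lowerer. A collaborator wanting a gentle perturbation could get none and draw a biological conclusion from it. Even strong is ambiguous, because half of a small screen effect can be less than a third of a large one.

The planned N2 data can fix this without another experiment, so I would go ahead only with two changes to the labelling. First, admit a clone to a box only if it differs from empty vector in the same direction across all three N2 replicates, by more than the ordinary variation among controls, and let that direction choose the box. Leave the others out as unconfirmed in wild type. Second, grade the admitted clones by the size of their N2 effect, even if the finished kit holds fewer than eighty tubes.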